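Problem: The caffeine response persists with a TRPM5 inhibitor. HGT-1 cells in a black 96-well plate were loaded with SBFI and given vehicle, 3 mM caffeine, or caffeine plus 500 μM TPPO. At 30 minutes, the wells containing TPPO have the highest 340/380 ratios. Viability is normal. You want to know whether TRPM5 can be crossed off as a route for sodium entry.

The usual first move is to repeat the plate with fresh TPPO, but the compound itself is the trouble. At 500 μM it raises the HGT-1 signal about as much as 3 mM caffeine, so the pair roughly doubles the response even though TRPM5 supports most of caffeine's effect. Viability tests miss this. Substitutes also mislead, since nicotine lowers resting sodium and 9-phenanthrol overlaps SBFI's spectrum.

Make knockdown your deciding test.

1. Silence TRPM5 alongside mock and non-targeting controls, and verify by qPCR.
2. Give each group vehicle and caffeine, using six wells per condition in at least four independent experiments.
3. From the 30-minute ratios, calculate response = R(caffeine)/R(vehicle) − 1.
4. Calculate inhibition = 1 − response(knockdown)/response(control). A reproducible reduction supports involvement.

Lower TPPO doses may behave differently, so titrate it alone if you still want a blocker. At a dose that leaves the baseline unchanged, compare combination minus blocker with caffeine minus vehicle. If no such dose exists, rely on knockdown.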